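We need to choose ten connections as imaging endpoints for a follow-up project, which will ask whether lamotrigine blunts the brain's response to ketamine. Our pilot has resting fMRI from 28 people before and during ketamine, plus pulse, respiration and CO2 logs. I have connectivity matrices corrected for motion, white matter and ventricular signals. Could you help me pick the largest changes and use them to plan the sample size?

First, reclean the pilot with spatial independent component analysis (ICA) and see whether your candidates keep their signs. Ketamine-related artefacts can survive tissue or physiological regression, so a list dominated by increases may become one dominated by decreases after ICA. You could otherwise power the project to detect a blunted circulatory artefact.

Check the noise labels in both states. Jointly regress the noise components, physiological terms and 24 motion terms, filtering data and regressors alike with a 0.01 Hz high-pass. Also run ICA, physiology and tissue models separately, each with motion.

Next, scramble the Fourier phases of the ICA and physiological regressors until each has |r| < 0.1 with its source, and add them to the tissue model. An ICA-like result would suggest nonspecific loss from extra regressors.

Test atanh(r_ketamine) − atanh(r_baseline) under each model with false discovery rate correction. Choose endpoints that agree, accepting that few may qualify, and consider steadier network measures from dual regression. Plan numbers from the combined model, discounting effects because you selected the largest. Since ICA can overclean, preregister the alternative pipelines too.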